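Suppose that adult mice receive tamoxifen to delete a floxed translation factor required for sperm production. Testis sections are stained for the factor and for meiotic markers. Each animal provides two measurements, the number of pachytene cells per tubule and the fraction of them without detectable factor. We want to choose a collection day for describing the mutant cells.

Let D be deficient pachytene cells per tubule and P be positive ones. The count is N = D + P, and the negative fraction is f = D/N. Protein decay, which needs no division, initially converts P into D, raising f while N holds. If deficient cells then die unreplaced, D shrinks while escapers sustain P. Thus f peaks and falls, and waiting sacrifices usable yield, Nf.

The rates are gene-specific, so measure both quantities every second day from the final injection. Collect when f first clearly exceeds one half with N near control levels.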